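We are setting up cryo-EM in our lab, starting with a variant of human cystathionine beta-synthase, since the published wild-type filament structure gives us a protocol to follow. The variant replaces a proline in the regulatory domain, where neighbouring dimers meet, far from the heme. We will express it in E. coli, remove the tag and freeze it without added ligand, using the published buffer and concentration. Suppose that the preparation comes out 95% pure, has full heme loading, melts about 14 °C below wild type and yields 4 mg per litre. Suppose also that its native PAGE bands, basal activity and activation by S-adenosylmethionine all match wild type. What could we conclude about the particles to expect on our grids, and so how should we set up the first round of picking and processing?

It is tempting to expect wild-type filaments and copy the helical workflow, so consider whether any of your results requires a filament.

Your purity, yield and heme loading argue against gross misfolding, and removing the tag disposes of interference from it. Using the same buffer and concentration, without ligand, makes the mutation the main difference. Normal basal activity and S-adenosylmethionine activation show that the catalytic core and regulatory switch work, but both can operate within a dimer.

Native PAGE looks like your best evidence for unchanged assembly. However, electrophoresis moves protein into a different buffer, changes its concentration and sieves it for an hour or more. Reversible filaments can come apart during the run, while long ones may never enter the gel. Wild type and variant could therefore give the same bands even if only wild type forms filaments in the tube.

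Meanwhile, you have replaced a proline where dimers meet, and the melting temperature has fallen by 14 °C. That could reflect a less stable regulatory domain, lost contacts between dimers, or both. It does not prove that filaments are lost, but it gives you reason not to assume them.

You can conclude that you have folded, functional enzyme whose assembly state is unresolved. Filament tracing or wild-type templates alone could select a rare filament population and overlook most of your protein.

I would inspect the micrographs, then start with template-free blob picking over a size range covering dimers and short oligomers. Extract with both a dimer-sized box and a larger one, run reference-free 2D classification, and build several ab initio models without imposed symmetry. Move to helical processing only for classes showing a real repeat. As one precaution, freeze wild type alongside, so that missing filaments can be attributed to the variant rather than your new grid preparation.

My expectation, held with only modest confidence, is more dimers and short assemblies, and fewer long filaments, than in wild type.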